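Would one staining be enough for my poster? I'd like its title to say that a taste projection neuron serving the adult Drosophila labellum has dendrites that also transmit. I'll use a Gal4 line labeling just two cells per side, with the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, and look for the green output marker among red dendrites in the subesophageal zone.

No. Even sparse taste projection drivers give green there in adults with this stock, whether they label dendrites or terminals in the zone. Its source is still open. Prepare several reporter brains lacking Gal4 beside yours, with identical copy number, staining and imaging. Whatever clearly outshines them at the same location needs two further tests. First try labeling the membrane in a third color, confirming that spots follow branches in single slices. Then seek the release-site marker Bruchpilot-short on those branches, with its own driverless comparison. Until both succeed, leave transmission out of the title.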